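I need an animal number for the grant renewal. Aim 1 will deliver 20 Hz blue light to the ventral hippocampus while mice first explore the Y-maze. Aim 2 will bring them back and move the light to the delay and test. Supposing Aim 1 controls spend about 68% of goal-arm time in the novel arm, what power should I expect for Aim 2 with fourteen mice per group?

Plugging in 68% would promise power I probably won't have. With Aim 2's lighting in a repeat session, even opsin-free mice score at chance, leaving no deficit to find however many I order. The light is the probable culprit, and retesting a less likely one.

I need tethered, opsin-free pilot mice with the same maze history, run laser-on and laser-off under Aim 2's schedule. I'll budget for that now, and commit to Aim 2 only if the lit group clearly beats 50%, calculating power from its margin and spread.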